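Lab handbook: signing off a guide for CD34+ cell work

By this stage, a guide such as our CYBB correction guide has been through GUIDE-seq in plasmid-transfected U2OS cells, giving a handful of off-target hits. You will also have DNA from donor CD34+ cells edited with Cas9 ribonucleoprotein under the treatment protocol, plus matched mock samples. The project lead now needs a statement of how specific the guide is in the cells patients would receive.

1. Predict sites genome-wide, allowing three mismatches in the 19 PAM-proximal bases, because GUIDE-seq can miss infrequent breaks.
2. Pool these with the hits, keeping predictions that were negative in U2OS. Susceptibility can shift between systems, so every hit can be clean in CD34+ cells while a predicted site is edited.
3. Deep-sequence the entire pool in treated and mock CD34+ cells, since each site has its own background. Confirm weak signals in another donor.
4. State the sites tested and the detection limit, because no panel is exhaustive.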